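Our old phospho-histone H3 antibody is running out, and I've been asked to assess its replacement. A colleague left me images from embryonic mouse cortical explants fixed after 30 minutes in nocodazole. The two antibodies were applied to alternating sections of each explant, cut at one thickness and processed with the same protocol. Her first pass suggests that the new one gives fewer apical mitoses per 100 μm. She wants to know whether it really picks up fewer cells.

Nocodazole and a lower count per length make me think about the denominator. The drug can flatten the wall and extend the apical surface roughly 1.2–1.3 times, taking about a fifth off the density by itself. If I were comparing drug with vehicle, I would measure that extension and multiply the treated values by it.

But these are alternating sections from the same explants. Whatever spreading occurred was over at fixation, and both antibodies saw the same geometry. It can't produce a difference between them, so plain density is the right measure.

Here is what I'll do.

1. I'll pair neighboring sections and drop any pair with a fold or tear in the scoring region.
2. I'll hide the antibody labels and settle my rule for a positive apical cell before looking at any totals.
3. I'll trace the ventricular edge along its curve over the corresponding region in each section, then count the positive cells on it.
4. For each explant and antibody, I'll add up counts and lengths and calculate 100 × count / length in μm.
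5. I'll take new minus old within each explant and report the average difference with a paired confidence interval. If several explants came from one embryo, I'll average them first.
6. I'll look in the DNA channel for obvious mitotic figures that either antibody left unstained. That should help distinguish missed cells with the new antibody from false positives with the old one.

If the new antibody is consistently lower, I'll tell her that it labels fewer cells under this protocol and suggest a titration. If the interval is wide and spans zero, I'll say we can't tell yet.

Should she later add a vehicle comparison, she ought to check apical lengths between matched landmarks, since the spreading isn't seen equally in every lab. Today's comparison can go ahead as it is.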